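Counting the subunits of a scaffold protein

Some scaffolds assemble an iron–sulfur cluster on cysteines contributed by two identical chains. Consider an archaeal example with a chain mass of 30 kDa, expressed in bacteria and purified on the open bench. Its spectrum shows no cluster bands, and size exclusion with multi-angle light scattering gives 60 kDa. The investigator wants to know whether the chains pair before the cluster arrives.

Customary practice equates this mass with the apo state, but an invisible metal, such as zinc, may occupy the shared site and couple the chains. Three tests must precede assignment. First, compare sizes with and without overnight chelation at room temperature (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0). Second, size a properly folded variant whose bridging cysteines are alanines. Third, withdraw the chelator and supply cluster without oxygen. Monomers in the first two tests, followed by a colored wild-type dimer, indicate cluster-driven pairing. Such metal bridges are inferred from sparse evidence, which elemental analysis can check.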